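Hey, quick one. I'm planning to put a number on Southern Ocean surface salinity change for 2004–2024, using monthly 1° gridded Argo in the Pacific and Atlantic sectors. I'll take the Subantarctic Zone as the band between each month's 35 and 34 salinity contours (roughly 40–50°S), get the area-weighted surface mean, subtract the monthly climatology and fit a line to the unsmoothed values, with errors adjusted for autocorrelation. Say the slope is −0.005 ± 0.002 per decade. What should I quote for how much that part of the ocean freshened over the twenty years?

Your zone is defined by the same quantity you are averaging. Water between the 34 and 35 contours will average about 34.5 whatever the ocean does. If the region freshens, both contours move north, so the band drops water that has fallen below 34 and gains water that used to be above 35.

That can remove nearly the whole signal. With a uniform gradient of one salinity unit over ten degrees, freshening everywhere by 0.05 would shift the band half a degree north and leave its mean essentially unchanged. Your slope mostly reflects how area is distributed among salinities within the band, and it need not even share the sign of the regional change. Adjusting for autocorrelation does not fix that.

So don't quote the implied −0.010 ± 0.004 as twenty-year freshening, because this analysis cannot supply that number. Fix the mask at 40–50°S or at the time-mean contours, refit the anomalies and double that decadal slope. You can report the contour movement separately.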